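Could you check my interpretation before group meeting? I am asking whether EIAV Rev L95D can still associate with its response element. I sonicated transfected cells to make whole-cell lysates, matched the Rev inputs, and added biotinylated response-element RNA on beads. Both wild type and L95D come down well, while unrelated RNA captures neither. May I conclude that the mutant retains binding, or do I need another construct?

Your Rev meets its RNA in a lysate, after the nuclei have been broken. L95D's poor nuclear localization confounds export experiments in intact cells, where you would add a C-terminal SV40 nuclear localization signal or switch to E109K. Here, no nuclear envelope separates protein from bait, so keep your construct.

Quantify bound Rev relative to input across replicates, show the unrelated-RNA control, and report that L95D retains association with the element in lysate. That conclusion is sound without any claim about export.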